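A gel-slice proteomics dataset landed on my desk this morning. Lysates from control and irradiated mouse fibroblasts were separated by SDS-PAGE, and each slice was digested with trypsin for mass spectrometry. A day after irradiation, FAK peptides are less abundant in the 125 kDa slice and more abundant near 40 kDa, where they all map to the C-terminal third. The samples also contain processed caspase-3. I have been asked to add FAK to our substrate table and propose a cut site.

Peptide maps like this arise whenever a short protein shares its sequence with part of a longer one. Proteolysis is one source, and an internal promoter is another. FAK has such a promoter, whose product, FRNK, matches it from methionine 693 onward. Genotoxic stress can induce FRNK while FAK is separately lost. The search software would assign the shared peptides to FAK either way, and I could mistake FRNK's beginning for a cut site. Processed caspase-3 does not settle this.

I need to work through the following steps.

1. I will compare the peptide coverage with FRNK's boundaries, then choose a harvest time using a C-terminal blot.

2. Above all, I will irradiate cells lacking full-length FAK and analyze their 40 kDa slice beside an unirradiated control. I must check that the allele disrupts an upstream exon and spares FRNK's transcription unit. If the peptides still increase, they cannot have come from the parent.

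3. I will repeat the wild-type experiment with QVD-OPh and confirm that caspases are blocked. FRNK would remain.

4. I will add 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide at irradiation. Suppression would fit new synthesis, though it would be insufficient alone because these drugs also affect apoptosis.

5. I will run three RT-PCR assays. FRNK induction should raise its unique noncoding first exon and a shared region while leaving a FAK-only region unchanged.

6. For confirmation, I will delete the FRNK-specific noncoding region, which should eliminate the small species without abolishing FAK expression.

The decline at 125 kDa would then need its own explanation. I cannot assume that these cells induce FRNK after irradiation, since lines differ and real cleavage occurs too. For now, my entry will read "40 kDa C-terminal species, origin unresolved," with FAK loss and caspase activation listed as concurrent observations. Site prediction waits for step 2.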